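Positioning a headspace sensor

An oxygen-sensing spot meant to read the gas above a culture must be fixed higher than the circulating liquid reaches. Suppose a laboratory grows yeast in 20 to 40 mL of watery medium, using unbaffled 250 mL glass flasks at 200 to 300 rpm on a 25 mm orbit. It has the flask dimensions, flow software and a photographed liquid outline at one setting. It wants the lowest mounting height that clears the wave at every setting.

The mounting height is only as good as the predicted crest, and that depends heavily on one detail of the drawing. Joining a quarter-circle heel directly to a cone leaves an abrupt bend absent from real glass. The wall moves by less than a millimetre, but the simulated wave can fall short by as much as 15 mm or so, probably because the bend disturbs the flow over it. A spot with apparently generous clearance could be submerged on every revolution.

Begin, therefore, by removing the bend. From the greatest inner radius R, heel radius r and wall angle α from vertical, draw an arc of 90° + α. It meets the cone at height r(1 + sin α) and radius R − r(1 − cos α). This matters much more than refining contact angle, surface tension or the thin water film.

Next, simulate the photographed setting by the volume-of-fluid method, using k-ω SST turbulence and 140 µm cells at the wall. Represent shaking at n revolutions per second on orbit diameter d₀ by a rotating horizontal acceleration of (2πn)²d₀/2.

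Read off where liquid fraction passes 0.5 at each angle from the centrifugal force. Start about 0.05 mm from the glass and work towards 1 mm, discarding flat film traces, until the outline is steady. Check its advancing edge, crest and tail against the photograph one by one. Some tail uncertainty is normal, but a depressed tail with a shelf level with the join implicates the drawing.

Then confirm that viscous and turbulent dissipation, integrated over the liquid, approximate P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Here ρ is density, V is fill volume, d = 2R and Re = ρnd²/η for viscosity η, all in SI units.

Finally, run the other settings and take the highest crest. Add 3 mm for remaining underprediction, plus your working clearance, to locate the spot's lower edge. Do not rescue a kinked model with a fixed correction, since its error is poorly known across settings. Confirm the position with dyed medium, especially because baffles, non-wetting walls, shear-thinning broths and out-of-phase motion fall outside the validated range.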